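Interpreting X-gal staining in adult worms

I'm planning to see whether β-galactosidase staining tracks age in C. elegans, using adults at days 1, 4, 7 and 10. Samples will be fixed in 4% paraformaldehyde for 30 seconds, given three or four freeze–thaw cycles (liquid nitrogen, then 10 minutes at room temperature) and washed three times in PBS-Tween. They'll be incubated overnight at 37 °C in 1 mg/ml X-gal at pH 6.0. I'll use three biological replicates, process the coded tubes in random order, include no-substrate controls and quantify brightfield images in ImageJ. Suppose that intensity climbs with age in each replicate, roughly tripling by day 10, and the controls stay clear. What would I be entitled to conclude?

Picturing myself as the worm, I get 30 seconds of fixative, which barely crosses my cuticle, so I may still be alive when I reach the nitrogen. Could I mount a stress response that creates the signal? I have only moments before freezing wrecks my cells, and the ten-minute thaws and warm night then act on a carcass. Making enough new enzyme to triple the stain is implausible, while my existing lysosomal enzyme is fairly robust.

Might I simply admit more substrate when old? Perhaps somewhat, but repeated freezing and an overnight incubation should narrow differences in access. My ageing gut may also hold more bacteria, whose enzyme a no-substrate control cannot reveal. However, uninduced E. coli makes little β-galactosidase, and pH 6.0 is below its optimum, so I wouldn't expect that to dominate, especially if the blue lies in tissue rather than the gut lumen.

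I'd conclude that β-galactosidase staining at pH 6.0 rises reproducibly with adult age, roughly threefold by day 10, and so tracks age under these conditions. Increased lysosomal enzyme is a plausible explanation, although the staining alone establishes neither cellular senescence nor an exact tripling of enzyme activity.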